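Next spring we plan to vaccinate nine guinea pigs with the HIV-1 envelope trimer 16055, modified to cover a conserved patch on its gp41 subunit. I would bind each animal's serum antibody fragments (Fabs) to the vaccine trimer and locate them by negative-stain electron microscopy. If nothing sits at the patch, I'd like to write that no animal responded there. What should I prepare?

Prepare a stable, related trimer with the same patch. In rabbits given the HIV-1 trimer AMC011, imaging on AMC011 alone misses gp41 responses that its relative AMC009 reveals. If guinea pigs are similar, your modification would get undeserved credit.

Image every negative serum on the relative and again on your vaccine trimer, with equal Fab input and particle counts. If only the relative adds sites, use both for all nine animals. If the repeat adds sites, try replicates or more particles first. If neither does, keep your original probe. Report remaining blanks as "not detected with these probes."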